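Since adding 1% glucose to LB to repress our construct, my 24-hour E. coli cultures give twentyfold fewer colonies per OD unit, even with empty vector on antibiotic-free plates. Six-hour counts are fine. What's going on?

Your cultures are almost certainly dying of acid in stationary phase. E. coli converts excess glucose to acetate even with shaking, and LB has little buffering, so 1% glucose can take it to pH 5 or below. Acetic acid then enters and kills the cells, which still contribute to OD. At six hours they haven't had enough exposure, and your controls rule out insert toxicity and plasmid loss.

Check the pH of 24-hour cultures with and without glucose. Plain LB should be around 8, so a reading near 5 with glucose would all but settle it.

For the next run, reduce glucose to 0.2 to 0.4% and add 100 mM potassium phosphate at pH 7.2, sterilised separately. Shake well in baffled flasks filled to no more than a fifth of their volume. Run buffered 1% glucose alongside, and compare pH and counts. High phosphate weakens kanamycin selection, so use MOPS if that is your marker.

The catch is that repression fades once the glucose runs out. If your construct is toxic, keep the buffered 1% and harvest at 12 to 16 hours, ideally at 30 °C. For a lac-controlled construct, you can also reduce leakiness with lacIq, or pLysS in a T7 system. Start from a fresh colony, since acidified starters can give long, erratic lags.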